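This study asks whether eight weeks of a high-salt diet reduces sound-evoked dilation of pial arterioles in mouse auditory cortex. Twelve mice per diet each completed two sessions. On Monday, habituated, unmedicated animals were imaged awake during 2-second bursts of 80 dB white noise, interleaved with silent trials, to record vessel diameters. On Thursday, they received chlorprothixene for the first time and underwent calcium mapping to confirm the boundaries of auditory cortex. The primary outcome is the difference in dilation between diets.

We considered whether sedation could compromise the primary outcome. Chlorprothixene on board during vessel imaging can all but remove evoked dilation while leaving wide-field calcium responses nearly intact. Where immobilisation by drugs is unavoidable, about 1% isoflurane alone is therefore preferred. Here, every diameter was recorded in awake mice three days before their first dose. The drug cannot have affected those traces, and the standard analysis will be used.

Arterioles within the mapped boundaries will be matched for resting size across diets. From each vessel's trial average, we will calculate 100 × (peak diameter − baseline diameter) / baseline diameter, using a peak window suited to awake responses. Values will be averaged within each mouse and compared by Welch's t-test, with a 95% confidence interval. Baseline diameter, onset time and peak time will also be reported.

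Reports of sedative effects differ among laboratories, so readers adapting this plan to sedated animals should run their own pilot. Our routine quality check will be that control-diet responses clearly exceed silent-trial fluctuations.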